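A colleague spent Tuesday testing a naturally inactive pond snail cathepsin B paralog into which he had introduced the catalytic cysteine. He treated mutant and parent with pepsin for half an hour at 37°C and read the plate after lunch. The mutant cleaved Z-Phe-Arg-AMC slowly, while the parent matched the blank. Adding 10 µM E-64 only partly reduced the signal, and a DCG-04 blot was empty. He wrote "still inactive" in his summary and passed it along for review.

Requiring E-64 inhibition and probe labeling is routine for cathepsins, but it assumes normal ligand binding, which repairing one residue in a diverged paralog need not restore. The most informative observation is that the mutant cleaved substrate and its parent did not. The rate may be low because the mutant digested itself during activation and the wait, which could also explain the empty blot.

He should repeat with both proteins on immobilized pepsin at pH 4 and room temperature, sampling every minute at first. Each sample should receive 10 µM pepstatin A, be spun free of beads, and go straight into the assay beside a pepsin-only mock. Rapid self-digestion is not established for restored paralogs generally, so he should follow the samples on a gel. That will also show whether the parent was processed and survived.

The verdict becomes "restored" if cleavage reproducibly increases with processing and enzyme concentration while parent and mock stay at background, even if inhibition remains weak. Protein digestion in pepstatin and a fresh preparation would strengthen it. Similar activity in the parent would suggest contamination.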